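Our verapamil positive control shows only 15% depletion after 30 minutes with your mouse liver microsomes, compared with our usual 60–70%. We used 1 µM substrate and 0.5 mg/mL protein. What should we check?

Check the NADPH first, since degraded cofactor or a failed regenerating system is the commonest cause of a drop like this. Your substrate and protein concentrations are appropriate, and the result represents roughly a sixfold to sevenfold fall in rate, more than ordinary lot variation would usually explain.

Next most likely is activity lost through a warm shipment, repeated thawing or prolonged standing. Use an unopened vial stored at −80 °C, keep it on ice once thawed and resuspend it gently. Then check the setup: dilution from this lot's stated protein concentration, pH 7.4, 37 °C in the wells, DMSO ideally at or below 0.1% and total organic below 1%. Remake the verapamil stock too, because an overly concentrated one can saturate metabolism. If the lot is new, confirm that strain and sex match your previous one.

The quickest test is to run the suspect vial, an unopened vial and a previously good lot, each with your current cofactor and fresh 1 mM NADPH. Sample at 0, 10, 20 and 30 minutes and include NADPH-free controls. Rescue by fresh NADPH identifies the cofactor, one failing vial indicates handling, and failure throughout points to the setup or analysis.

If only this lot fails, send us its number, delivery and storage details, and the comparison data so we can investigate and discuss replacement. Repeat any test compounds from the affected run, as they will look falsely stable.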